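Dear student,

A rule worked out on one group tends to make newcomers resemble that group. People counting inserted genes in slow-growing bacteria meet this when they borrow replication speeds from other species. They expect few half-copied chromosomes, but copying is probably slow too. A single insert near the starting point then outnumbers a distant reference gene and passes for a duplication. The source's rate was hidden in the expectation, which brings me to your project.

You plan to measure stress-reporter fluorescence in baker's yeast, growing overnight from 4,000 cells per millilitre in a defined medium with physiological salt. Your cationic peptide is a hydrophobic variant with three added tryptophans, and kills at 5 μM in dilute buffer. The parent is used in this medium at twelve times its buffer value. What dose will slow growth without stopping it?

Your only guide was calibrated on a different molecule, and would pass on that molecule's sensitivities. Like the borrowed replication speed, the twelvefold factor may not travel. I suspect that 60 μM would silence your cultures, and you might blame the reporter.

Against dilute Candida in RPMI, a tryptophan-rich analogue can inhibit at its buffer killing concentration, although a less hydrophobic relative needs about thirty times its own, probably in part because it tolerates salt less well. A sublethal dose can thus lie below the buffer figure. That evidence is slender and concerns another yeast, so settle it directly. Titrate twofold from 0.4 to 100 μM, with your own medium, inoculum and timing. Try a quarter to a half of the dose that suppresses metabolism by 90%, and verify that the cells multiply and mostly keep their membranes intact.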